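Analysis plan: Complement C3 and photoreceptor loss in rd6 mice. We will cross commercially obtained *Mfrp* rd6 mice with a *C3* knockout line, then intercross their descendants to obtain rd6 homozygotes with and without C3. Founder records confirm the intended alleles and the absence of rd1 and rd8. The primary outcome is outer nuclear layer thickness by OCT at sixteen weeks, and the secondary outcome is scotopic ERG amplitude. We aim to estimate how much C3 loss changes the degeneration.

The comparison is interpretable only if no other strong degeneration allele is segregating. Commercial rd6 animals can carry *Pde6b* rd10, an exon 13 mutation invisible to the exon 7 rd1 assay. Intercrossing would bring carriers together, making about a quarter of their pups homozygous. Such mice can have no detectable outer nuclear layer at six weeks and no scotopic response at ten. A few falling unevenly between groups could create or conceal a C3 effect.

**Founder eligibility.** This is the main safeguard. Before any mating, we will amplify exon 13 from founders of both lines and Sanger sequence c.1678C>T. Coding-strand traces will be scored as wild-type for C only, heterozygous for C plus T, and homozygous for T only. Only animals wild-type for rd1, rd8 and rd10 will enter the cross. An irreplaceable carrier will be bred to a noncarrier and its clean offspring selected. DNA will be archived, and later imports will be tested identically. Evidence for this contaminant is limited to one colony, so we will assume no particular frequency.

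**Early imaging.** Litters in each generation will undergo OCT at four and six weeks, read blind to *C3* genotype. Detachment or severe thinning in a subset will prompt a check of genotypes and pedigree. Severity alone will not justify exclusion, since it could reflect C3 loss.

**Unexplained cases.** We will sequence affected and unaffected relatives to about 30-fold genome coverage, filter under recessive and dominant inheritance, prioritize coding variants, and confirm candidates in further relatives.

**Estimation.** We will average both eyes per mouse and model each outcome with *C3* genotype and sex as fixed effects and litter as a random effect. We will report the genotype difference with its 95% confidence interval, together with the founder genotypes and any exclusions for a confirmed second mutation.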